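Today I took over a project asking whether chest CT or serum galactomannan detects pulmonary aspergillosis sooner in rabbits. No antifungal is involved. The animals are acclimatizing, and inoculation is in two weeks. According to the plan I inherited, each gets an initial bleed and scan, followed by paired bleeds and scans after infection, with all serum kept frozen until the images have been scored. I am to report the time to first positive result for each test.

I cannot time the first positive in a rabbit that was positive all along. Some uninfected rabbits run persistently high, and subtracting that background may not uncover a rise. If the initial tubes stay frozen, I will find out after those animals are spent.

I will assay this week against a preset cutoff, provisionally 0.5, rebleed positives, and replace any that persist. I will repeat within a day before inoculation and wait for the answer. How common this is remains uncertain, so our first results will decide how many replacements I request.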